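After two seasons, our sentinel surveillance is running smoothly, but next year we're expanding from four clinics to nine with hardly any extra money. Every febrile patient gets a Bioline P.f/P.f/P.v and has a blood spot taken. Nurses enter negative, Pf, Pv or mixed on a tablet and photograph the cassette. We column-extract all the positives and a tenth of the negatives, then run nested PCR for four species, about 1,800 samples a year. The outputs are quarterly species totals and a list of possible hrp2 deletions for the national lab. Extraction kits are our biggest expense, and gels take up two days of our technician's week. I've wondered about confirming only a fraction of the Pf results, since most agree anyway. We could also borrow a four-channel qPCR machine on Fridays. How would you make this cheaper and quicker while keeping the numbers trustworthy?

I'd switch to Chelex extraction, replace gels with Friday qPCR, and subsample the Pf results, but first make the tablet record each line separately. "Pf" hides the results with only the Pf-pLDH line, so subsampling would discard most of them. These include your deletion candidates, but malariae and ovale can give the same pattern, so code it as "malaria, species unresolved" until PCR is back. That cross-reaction may not hold everywhere, so check your photos against past PCR results, auditing entries as you go.

Test all unresolved, Pv and mixed results, and a random 20% or so of HRP2-positive Pf per clinic. Keep the random tenth of negatives. Any PCR-confirmed falciparum without an HRP2 line goes on the national list, with its Ct, since low density can mimic deletion. Weight quarterly totals by each group's sampling fraction and give confidence intervals. Clinics should still treat unresolved cases promptly, covering falciparum, and recall ovale patients to consider relapse prevention.

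Tween-Chelex costs a fraction of what columns do. Freeze the extracts, and save columns and spare spots for deletion candidates.

Use a published four-species multiplex that suits the machine's dyes, with a human DNA control in a separate well. Before switching, compare old and new workflows on about 100 stored spots, including weak and mixed infections. If minor species drop out, use two duplexes.

Nine clinics would mean roughly 4,000 samples under your present rules, so cost the plan from your actual result mix. If it's still too dear and few negatives prove positive, pool those in fives, accepting slightly lower sensitivity.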